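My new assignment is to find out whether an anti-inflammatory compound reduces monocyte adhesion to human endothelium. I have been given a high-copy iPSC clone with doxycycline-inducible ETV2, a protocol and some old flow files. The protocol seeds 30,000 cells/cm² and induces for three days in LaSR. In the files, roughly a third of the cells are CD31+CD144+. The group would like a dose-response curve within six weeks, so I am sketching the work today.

I cannot interpret adhesion to a layer that is mostly not endothelial, so the cells come first. I could blame transgene silencing, but the medium is a better first suspect. LaSR suits differentiation through mesoderm, yet for direct ETV2 conversion it can be much worse than even mTeSR. Its Advanced DMEM/F12 base contains insulin, which reduces purity. That is only a partial explanation, since mTeSR contains insulin too. Plain DMEM/F12 should get me above nine-tenths purity, at the price of losing cells. I will therefore start dense and expand later.

1. I will plate single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm², aiming for near-confluence the following day.
2. I will then induce for three days in plain DMEM/F12, adding only 1 µg/mL doxycycline. The evidence covers few lines and other labs report mixed results, so matched wells will get LaSR as a check.
3. On day 3, I will measure CD31 and CD144 by flow and calculate yield as live cells multiplied by the double-positive fraction, divided by cells seeded. I want even cobblestones without colony-like clumps.
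4. I will move the best cultures onto collagen IV at about 30,000 cells/cm², in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is acceptable from here on.
5. On day 5, I will recount and restain, planning on roughly four endothelial cells per starting cell.
6. I will confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α. The last matters most for adhesion.

If purity stays low with the medium and density corrected, I will investigate silencing. If we have to retain LaSR, I will book the sorter. Once the cells pass, I can stimulate monolayers with TNF-α, apply the dose series alongside vehicle controls, and count bound monocytes.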